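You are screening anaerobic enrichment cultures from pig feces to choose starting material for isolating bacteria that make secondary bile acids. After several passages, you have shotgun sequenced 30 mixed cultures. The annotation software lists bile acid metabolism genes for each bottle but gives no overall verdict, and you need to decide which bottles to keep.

Select bottles by baiE, searched against diverse references, and use baiG and baiI as corroboration. Passaging can eliminate producers while leaving bacteria with related enzymes. In human short bowel stool, baiA, baiB, baiCD, baiF and baiH can all register despite almost no secondary bile acids, so even five concordant annotations cannot justify keeping a culture.

1. Assemble references for all eight Bai proteins. Draw on Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8, Eubacterium sp. c-25 and any established pig carriers. Include homologs from nonproducers as decoys.

2. Align the reads, discarding those that match a decoy best. As a starting point, demand 80% identity over 30 residues and two independent fragments for each gene.

3. Lay out counts by bottle and gene. Give no deciding weight to genes that persist where the remaining operon has vanished.

4. Mark a bottle positive if it has baiE and at least one of baiG and baiI. Confirm that the five widespread genes accompany them.

5. Mark it negative if baiE, baiG and baiI are all missing, whatever the other counts.

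6. Treat anything else as uncertain and read the alignments. For a keep-or-discard decision, go by baiE. Strain c-25 produces deoxycholic acid without a baiG ortholog, and the reported Oscillospiraceae operon has no baiI.

7. Before discarding a bottle, estimate expected fragments as read pairs × carrier abundance × gene length / genome length, using about 500 bp for baiE. If you expect only a few, sequence deeper. If you suspect a divergent carrier, expand the references. Genuine Bai proteins may share only about half their residues, but a cutoff that permissive can accept baiE-like genes from outside complete operons.

8. Verify the calls, since the rule comes from scant human data and may transfer imperfectly. Incubate positive, uncertain and negative cultures with cholic acid and measure deoxycholic acid. Deconjugation of bile salts alone shows only hydrolase activity.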